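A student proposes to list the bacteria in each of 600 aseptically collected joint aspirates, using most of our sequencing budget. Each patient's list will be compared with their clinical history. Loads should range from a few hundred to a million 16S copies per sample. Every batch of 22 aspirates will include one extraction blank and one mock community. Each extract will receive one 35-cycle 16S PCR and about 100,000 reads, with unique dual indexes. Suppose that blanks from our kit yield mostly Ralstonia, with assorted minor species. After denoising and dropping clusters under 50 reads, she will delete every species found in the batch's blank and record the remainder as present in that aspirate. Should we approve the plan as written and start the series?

What has to happen for a species to be written down as present? It needs 50 reads in the aspirate and must be missing from one blank. So I want to know whether a reagent contaminant could manage both.

Sequencing errors and index hopping seem unlikely to do much, given denoising and unique dual indexes. Aseptic collection limits skin organisms, and the mock should expose gross extraction failures. Ralstonia is abundant enough to appear in essentially every blank and be removed.

The assorted minor species are different, because they may arrive as only a few molecules. Suppose one averages half an amplifiable copy per reaction. By chance, the blank misses it about 60 percent of the time, while about 40 percent of the aspirates receive it. Identical reagents can thus give each tube a different list.

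Would the read cutoff catch those? With a few hundred templates sharing 100,000 reads, one molecule yields a few hundred reads, and 35 cycles can readily bring it up. It passes easily. In a sample with a million copies, the same molecule disappears. False entries would therefore concentrate in low-load aspirates, and since load probably tracks infection and antibiotic treatment, they could produce convincing clinical associations.

Could she pool all 28 or so blanks and delete everything they contain? That would help with recurring contaminants, but would still miss rare ones and might erase a real Staphylococcus infection. She needs evidence about each individual detection, which a single PCR cannot readily supply.

I think false lists are very likely, although their extent depends on how sparse those minor contaminants are. I would not start the series. First run one pilot batch containing several blanks and a known community diluted across the expected loads, with two independent PCRs per extract. Apply her rule using each blank in turn and count the false species, then see how many remain when detection in both PCRs is required. Release the budget only for a duplicate-PCR design that passes this test, with samples below its reliable load reported as indeterminate.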